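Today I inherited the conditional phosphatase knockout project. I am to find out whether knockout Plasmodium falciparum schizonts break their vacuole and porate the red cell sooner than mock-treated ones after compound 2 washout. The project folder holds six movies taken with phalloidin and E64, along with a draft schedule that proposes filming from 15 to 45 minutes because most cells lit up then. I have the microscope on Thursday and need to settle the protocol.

The customary move is to keep E64 in so that porated cells stay countable, but it can roughly double the time to both events I want. A window built on those movies could therefore open after half my untreated controls have gone. E64 might also flatten a real knockout effect if the phosphatase acts through a cysteine protease.

So on Thursday I will leave it out. Both cultures get five hours in 1 µM compound 2, then a wash into 37°C medium with phalloidin. I will film from minute 4 to minute 30 and pick later windows from that distribution. Simply halving the old times would assume a constant factor that I do not have.

I need rapid DIC and fluorescence frames. Where I miss dye entry, host rupture gives its upper bound. Cells already burst count as 4 minutes or earlier, and I will tally those that never burst.

Other labs' experience is mixed, and masking is poorly established. I will check by running separate E64 dishes and comparing the knockout-minus-mock gap between conditions across independent preparations.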